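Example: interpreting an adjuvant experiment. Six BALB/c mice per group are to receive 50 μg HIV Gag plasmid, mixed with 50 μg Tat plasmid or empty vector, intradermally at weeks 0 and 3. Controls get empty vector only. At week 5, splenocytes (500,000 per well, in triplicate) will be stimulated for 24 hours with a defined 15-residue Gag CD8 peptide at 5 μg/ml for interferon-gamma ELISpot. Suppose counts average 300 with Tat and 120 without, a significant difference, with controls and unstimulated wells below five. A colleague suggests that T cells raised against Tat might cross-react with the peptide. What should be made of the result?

The comparison is between 600 and 240 spots per million splenocytes, a 2.5-fold increase with negligible background. Both vaccinated groups receive the same Gag dose and total DNA, so the general stimulatory effect of extra plasmid is largely matched. The low unstimulated counts also show that the additional spots depend on the peptide.

The colleague's suggestion is possible in principle, and the empty-vector mice do not test it because they never encounter Tat. To explain the difference, however, Tat-primed cells would have to contribute about 180 spots per well, more than the whole response to Gag vaccination alone. Tat is a small protein unrelated in sequence to Gag, and the assay offers just one defined 15-residue peptide, with few possible MHC-binding registers. Although T cell receptors can recognise more than one peptide, a substantial cross-reaction between two particular unrelated antigens is rare. It would also need to recur across the mice. A concentration of 5 μg/ml is ordinary for this assay and gives no special reason to expect it. A sequence comparison is an easy check, and a Tat-only group would test the idea directly, but the interpretation need not wait for either.

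A separate question is how Tat produces the increase. It might raise Gag expression from the plasmid, alter antigen processing or improve priming. Any of these could contribute appreciably, but each would still yield a real increase in Gag-reactive cells, so they limit only the claim about mechanism.

The result should be read as Tat plasmid enhancing the interferon-gamma response to this Gag CD8 epitope by about 2.5-fold, measured two weeks after the boost. Cross-reactivity is an unlikely explanation. The finding supports an adjuvant effect in this regimen, while breadth, durability and protection remain unmeasured.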